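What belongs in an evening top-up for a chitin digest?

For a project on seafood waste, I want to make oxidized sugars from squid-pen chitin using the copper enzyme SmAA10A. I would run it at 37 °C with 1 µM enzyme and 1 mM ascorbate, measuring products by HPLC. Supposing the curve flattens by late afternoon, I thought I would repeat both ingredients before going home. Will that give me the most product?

Accepted answer: Adding both can cost you product. With two related enzymes, mgLPMO10 and especially ScLPMO10C, it yields less than enzyme alone after a stall on microcrystalline cellulose (50 °C, 1 mM ascorbate). Those reactions lack working enzyme, and ascorbate alone restarts nothing.

Your chitin digest could have a different bottleneck. Once two successive readings agree, mix it and dispense replicate portions for four volume-matched treatments: buffer, 1 µM enzyme, 1 mM ascorbate, and both. Incubate roughly 20 hours, filter, run HPLC and subtract the buffer value. Choose both only if that beats each alone. Otherwise, take whichever ingredient best revives production.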